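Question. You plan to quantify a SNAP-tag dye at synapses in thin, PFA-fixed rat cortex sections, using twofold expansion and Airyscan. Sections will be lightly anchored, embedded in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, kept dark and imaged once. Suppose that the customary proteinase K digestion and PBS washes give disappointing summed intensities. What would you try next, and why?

Model answer. Bleaching is an unlikely culprit in samples kept dark and imaged once.

More relevant is that one step attacks the material holding the label. Whenever a marker is attached to its support through an intermediate, breaking that intermediate can free it, however strong its own bond. Here protein is the dye's only link to the gel, so digestion may let labelled fragments wash away, making synapses seem poorer in protein than they are.

I would omit softening, including hot SDS, which could also release dye. Lightly anchored mouse brain in this gel can expand about twofold in pure water without cracking or overswelling. Anchor in 0.033 mg/ml acryloyl-X for 1 hour, polymerize at 37°C for 1 hour, and go directly into three 1-hour water washes. PBS would sacrifice expansion and resolution.

Results are mixed between labs even for mouse, so success with rat tissue and SNAP-tag is only a reasonable expectation. Test one section first, comparing it before and after expansion. It should show doubled landmark distances, no cracks or distortion, and similar background-subtracted fluorescence summed over matched regions.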